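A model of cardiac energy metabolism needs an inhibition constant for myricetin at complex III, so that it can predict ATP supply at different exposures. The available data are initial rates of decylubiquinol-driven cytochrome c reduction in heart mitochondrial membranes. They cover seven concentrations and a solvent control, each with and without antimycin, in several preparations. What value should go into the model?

The usual approach fits an inhibition curve to the antimycin-subtracted rates, which credits the enzyme with every change in that difference.

Consider what each cuvette contains. Without antimycin, the rate is T = E + N, where E is enzymatic and N is background. With antimycin, it is B, the background when the enzyme is blocked. Therefore S = T − B = E + (N − B), and S equals E only if N equals B. A redox-active flavonol can compete for the enzyme's substrates and break this equality, even at matched concentrations.

Taking changes from solvent gives ΔS = ΔT − ΔB. A climbing B can thus generate a convincing inhibition curve while T never moves.

Before fitting, compute all three changes within each preparation, obtain confidence intervals across preparations, and draw T, B and S on one scale. A declining T with flat B supports an inhibition term. If B accounts for the loss, these data do not justify a constant. A broad interval for ΔT leaves the matter open. Side reactions can also hide true inhibition, so measure oxygen consumption before modeling any effect on ATP supply.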